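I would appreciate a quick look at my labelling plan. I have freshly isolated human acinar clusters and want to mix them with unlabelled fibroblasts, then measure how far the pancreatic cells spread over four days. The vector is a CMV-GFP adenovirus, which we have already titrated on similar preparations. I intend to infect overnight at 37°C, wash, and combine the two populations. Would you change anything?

Your GFP is driven by CMV, a promoter that stays active as acinar cells become duct-like. Warm infection causes trouble when labelling depends on the amylase promoter, which fades before enough Cre is made. That is when a night at 4°C helps. Your label has no such dependence, so go ahead at 37°C with your established dose. Wash thoroughly so that leftover virus does not mark the fibroblasts, and check fluorescence and viability after a day or two. Green will identify cells from the pancreatic preparation, which is what you need.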